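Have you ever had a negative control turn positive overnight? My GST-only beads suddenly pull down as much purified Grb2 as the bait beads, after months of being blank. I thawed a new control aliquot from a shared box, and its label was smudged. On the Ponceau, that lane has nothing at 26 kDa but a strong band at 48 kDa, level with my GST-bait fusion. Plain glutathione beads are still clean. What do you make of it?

That aliquot is almost certainly a GST fusion, most likely your bait, picked up in place of GST. Free GST should run at about 26 kDa, and your lane has none. Instead it has a protein that matches the bait in both size and Grb2 binding. The clean glutathione beads also argue against Grb2 having aggregated or become sticky towards the resin.

It could be somebody else's fusion of a similar size, given the shared box, but the fix is the same. GST does form dimers, but these come apart in a boiled, reducing SDS sample and wouldn't explain the complete absence of monomer. A loading slip, or bait added to the control tube at the bench, is the other realistic possibility.

The quickest check is to run 1 to 2 µg straight from the suspect tube on a Coomassie gel beside known GST and your bait. If it runs at 48 kDa, the tube is the problem. If it runs at 26 kDa, the mix-up happened while setting up or loading. An anti-GST blot won't tell you which fusion it is, so you'd need a bait-specific antibody or mass spectrometry for that, though it's hardly worth the trouble just to replace a control.

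Set the tube aside and repeat with verified GST, bait and plain beads, using the same Grb2 and your usual washes. Match GST to the bait in molar terms or use a slight excess, remembering that equal moles means a little over half the mass. If no trustworthy GST remains, make a fresh batch from the empty vector. I'd expect the control to be blank again, and would only try fresh Grb2 and more stringent washes if verified GST also pulled it down.

This run lacks a valid GST control, but your earlier results stand. Warn the others who use the box, check its neighbouring aliquots before anyone relies on them, and keep your own stock with freezer-proof printed labels.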